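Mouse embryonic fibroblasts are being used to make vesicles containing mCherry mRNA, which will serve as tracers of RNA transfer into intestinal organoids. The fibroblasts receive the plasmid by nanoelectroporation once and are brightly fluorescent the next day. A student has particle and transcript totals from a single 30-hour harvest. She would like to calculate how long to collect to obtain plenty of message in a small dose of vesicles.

Any harvest is a sum of successive releases. If interval i supplies Nᵢ particles and Mᵢ copies, then, ignoring losses, the pool contains L = ΣMᵢ/ΣNᵢ copies per particle. Adding another interval with n particles and m copies changes this by

ΔL = n(m/n − L)/(ΣNᵢ + n).

The pool therefore becomes poorer whenever m/n is below L, especially when n is large. Cellular brightness supplies neither quantity, and one endpoint cannot separate the terms.

Poration can create exactly this condition. Vesicle mRNA can peak with cellular mRNA at around 8 hours, then drop as particle output approaches its own peak at around 12. Allowing extra time for export then dilutes the tracer.

Those approximate times apply to human adipose stem cells and need checking in fibroblasts. The student should exchange and keep the medium every 4 hours from the pulse to 32 hours, isolate small vesicles, count them, and quantify DNase-treated RNA against mRNA standards. She should combine fractions from the first onward, stopping when m adds little yield and ΔL is clearly negative.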